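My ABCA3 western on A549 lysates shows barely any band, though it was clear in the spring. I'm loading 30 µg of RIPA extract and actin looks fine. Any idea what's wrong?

Most likely your cells are making less ABCA3 than they were in spring. Expression in A549 is low and shifts with culture conditions, although normal actin doesn't exclude a problem recovering or transferring a large membrane protein.

The quickest test is to run a spring lysate, if you have one stored at −80 °C, beside today's. A strong old band points to the cells or extraction, while two weak lanes point to sample heating, transfer or detection. Lung lysate or ABCA3-transfected cells can serve as the control instead.

1. The culture may have changed. Compare passage number, medium, serum lot and especially days at confluence. Thaw an early vial, test for mycoplasma and reproduce the spring conditions. In DMEM, ABCA3 mRNA tends to peak about a week after sparse seeding, then falls as cultures become crowded and stressed. Protein may not follow exactly, so blot days 4, 7 and 10. Giving 100 nM dexamethasone for 48 to 72 hours should also help.
2. The protein may be aggregating or lost during extraction. Boiling can leave ABCA3 stuck in the well, so warm it in reducing sample buffer at 37 °C for 20 to 30 minutes instead. Lyse for 30 minutes on ice with fresh protease inhibitors, and check the RIPA pellet by dissolving it in 2% SDS.
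3. Transfer may be poor at the top of the gel. Expect bands around 190 and 150 kDa. Use a low-percentage or gradient gel and wet transfer to PVDF overnight at 30 V in the cold, with 10% methanol and 0.02 to 0.05% SDS. Check that region with Ponceau.
4. The antibody may have deteriorated or changed lot. Make a new dilution from an unused aliquot and use fresh ECL, since actin is abundant enough to hide a loss of sensitivity.

If the band stays faint, check ABCA3 by qPCR against early-passage cells and blot a crude membrane fraction to enrich it. Once it returns, freeze single-use aliquots of that lysate as your reference.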